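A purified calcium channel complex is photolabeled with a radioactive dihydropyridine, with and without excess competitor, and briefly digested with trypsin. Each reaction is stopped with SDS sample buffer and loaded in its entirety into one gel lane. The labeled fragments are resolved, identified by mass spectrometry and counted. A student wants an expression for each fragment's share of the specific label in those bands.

The usual calculation divides each band's competable counts by their sum, which misleads if a gradient peak was selected after digestion and shed fragments were left behind. Here each whole reaction enters the gel, so that flaw is absent.

Fragment i contributes specific counts Sᵢ plus background, while its matched competitor band contributes background alone. Subtraction therefore gives Sᵢ. Omitting a fraction f of the label would shrink the denominator and inflate shares by 1/(1 − f). With no fractions set aside, f = 0, and the ordinary expression holds: shareᵢ = Sᵢ/ΣS.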